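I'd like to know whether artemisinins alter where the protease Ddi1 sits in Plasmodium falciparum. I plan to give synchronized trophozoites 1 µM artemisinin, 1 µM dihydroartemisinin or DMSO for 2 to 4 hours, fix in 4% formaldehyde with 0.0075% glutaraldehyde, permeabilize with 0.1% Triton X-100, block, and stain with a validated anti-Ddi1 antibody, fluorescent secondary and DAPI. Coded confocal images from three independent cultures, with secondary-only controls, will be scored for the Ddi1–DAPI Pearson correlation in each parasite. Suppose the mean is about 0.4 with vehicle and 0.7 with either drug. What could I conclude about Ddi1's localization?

You could conclude that both artemisinin and dihydroartemisinin shift Ddi1 towards the nucleus within 2 to 4 hours. A rise in correlation from about 0.4 to 0.7 is substantial, provided it appears in each of the three cultures, which are your units of replication.

Because these drugs kill parasites, it is natural to ask whether the cells have simply shrunk until their cytoplasm overlaps the DNA. To move the mean that far, a large share of the trophozoites would have to collapse to nearly the size of their nuclei before fixation. A 1 µM dose damages trophozoites quickly, but widespread pyknosis generally takes longer to develop than your exposure allows. The parasites should still be a few micrometres across, with nucleus and cytoplasm distinguishable by confocal microscopy, and such a collapse would be obvious in the images being scored. Shrinkage is therefore an unlikely explanation.

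The rest of the design supports the direct reading. The fixation is standard for infected red cells and shared by all groups, the validated antibody and secondary-only controls tie the signal to Ddi1, and coding keeps expectation out of the scoring.

The coefficient measures how closely the two patterns match, so 0.7 does not mean that 70% of the protein is nuclear. You can report that Ddi1 overlaps modestly with nuclear DNA in vehicle-treated trophozoites and becomes markedly more nuclear after either drug.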